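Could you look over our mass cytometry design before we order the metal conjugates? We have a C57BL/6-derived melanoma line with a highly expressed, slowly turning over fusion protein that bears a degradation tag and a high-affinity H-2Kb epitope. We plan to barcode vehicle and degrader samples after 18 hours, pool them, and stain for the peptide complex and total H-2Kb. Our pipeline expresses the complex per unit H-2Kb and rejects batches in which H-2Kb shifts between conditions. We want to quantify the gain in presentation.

Remove both the H-2Kb normalization and the rejection rule, and add H-2Db and the parental line as your specificity controls. Class I molecules need suitable peptides to leave the endoplasmic reticulum efficiently and stay stable. When those peptides are limiting, rapid destruction of a large antigen store can put extra H-2Kb on the surface. Your pipeline could then discard a successful experiment, or divide its induction by the fold rise in H-2Kb. Metal detection does not change that biology.

1. Build the panel around the specific complex, total H-2Kb, total H-2Db and the fusion protein. Use allotype-specific antibodies, and complete surface staining before permeabilizing to detect the antigen.
2. Barcode vehicle and degrader samples from the tagged line, the parental line and a line expressing the antigen without its degradation tag. In that last line, neither antigen abundance nor presentation should change.
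3. Collect at about 0.5, 1, 2, 4, 8 and 24 hours. Display can peak around two hours and decline as the store empties, so 18 hours alone may miss much of it.
4. Correct instrument drift with your usual calibration beads. Using untransformed intensities, subtract the complex-channel signal of stained parental cells from each matching sample.
5. From those corrected values, calculate 100 × (1 − vehicle/degrader) at each time. This is the percentage of presentation that depends on the degrader. Plot each allotype total separately.
6. Examine which totals move. H-2Kb rising alone, only where the antigen is degradable, supports increased peptide supply. An increase in parental cells indicates a drug effect independent of the antigen. If H-2Kb and H-2Db both increase only in expressing cells, look for additional epitopes or consequences of losing the protein.

Do not make a rise a requirement either. The evidence comes from a narrow macrophage setting, peptide limitation is an inference, and there is no established effect size. Your melanoma cells may already have enough peptide, which this design lets you explore.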